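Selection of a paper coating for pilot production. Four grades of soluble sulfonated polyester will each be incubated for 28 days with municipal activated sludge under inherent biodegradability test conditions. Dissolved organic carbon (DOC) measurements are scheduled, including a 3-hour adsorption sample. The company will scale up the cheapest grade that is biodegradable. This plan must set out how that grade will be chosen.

Eligibility will rest on oxygen uptake. A polyester of this type can pass the adsorption check and exceed 70% DOC removal with only about a third biodegraded, because DOC also counts carbon that later leaves solution unoxidized. Selecting on DOC could therefore send a poorly mineralized grade into production.

Each grade will be run in duplicate sealed pressure-sensor bottles with NaOH traps, alongside blanks, a reference and toxicity controls. Initial and final DOC will come from the same set. The primary endpoint will be blank-corrected oxygen uptake as a percentage of that grade's theoretical oxygen demand.

A valid run requires reference degradation of at least 60% within 14 days, blanks at most 150 mg O₂/L, replicate relative standard deviation at most 20%, final pH 6.0–8.5, and passing leak and sulfite checks.

DOC loss will be tabulated as removal. Where it is high and uptake falls short, we will confirm that oxygen was not limiting and record the excess as removal without demonstrated mineralization. Only grades reaching 60% on the primary endpoint will qualify, and the cheapest of those will go to pilot production.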